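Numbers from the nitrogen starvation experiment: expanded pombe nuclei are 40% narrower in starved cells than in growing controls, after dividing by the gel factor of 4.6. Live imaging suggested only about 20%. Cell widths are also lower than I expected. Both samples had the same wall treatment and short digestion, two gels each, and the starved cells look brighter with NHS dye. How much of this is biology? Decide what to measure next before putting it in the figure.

I'd treat the live 20% as your best estimate of the biology and keep the 40% out of the figure for now. Nitrogen starvation does shrink pombe cells and nuclei, but it also makes the wall harder to digest, so the starved cells probably expanded less than the gel. Reaching only 75% of the control expansion would explain the whole gap (0.6 divided by 0.8), or about 3.5-fold if controls reached 4.6. Narrow cells and brighter NHS staining both fit, although brightness could also reflect altered protein density or labelling.

Measure the expansion factor of the cells themselves next. Compare widths in your existing images with fixed, unexpanded cells from each condition, ideally from the same cultures, using about 50 to 100 cells per sample. Use the same boundary in both, since a wall stain and NHS dye mark different edges. A lower ratio in starved cells confirms unequal expansion. Nuclei needn't expand in step with cells, so also measure nuclear diameter live, fixed and expanded with the same envelope marker. If the gap is already 40% after fixation, that is the step to change. If it appears only after expansion, work on digestion.

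In that case, try starved cells with two and four times the wall treatment, using fresh enzymes that cover both alpha and beta glucans, and separately lengthen the short digestion. Residual calcofluor staining before embedding points to the wall, while small cells with no wall left, or fully expanded cells with undersized nuclei, point to incomplete protein digestion. If you use Lallzyme MMX with minimal proteinase K, its contaminating protease seems to do part of that digestion, so leave PMSF out of the wall step and retitrate proteinase K if you switch enzymes. Choose conditions where size plateaus and both groups approach the gel factor, then repeat with three independent cultures, treating cultures as the replicates.

If the figure can't wait, use the live measurements for nuclear size and the expanded images for morphology, with scale bars labelled as expanded dimensions. Avoid rescaling the nuclei to match the live data and presenting that as confirmation. A 20% drop in diameter is already roughly a halving of volume.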